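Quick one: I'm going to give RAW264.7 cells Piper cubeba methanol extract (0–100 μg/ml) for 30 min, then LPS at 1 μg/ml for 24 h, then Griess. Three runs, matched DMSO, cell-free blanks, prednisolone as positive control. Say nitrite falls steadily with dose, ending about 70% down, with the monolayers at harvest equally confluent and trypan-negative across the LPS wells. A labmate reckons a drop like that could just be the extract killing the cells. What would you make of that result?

Let's ask what separates our treated wells from LPS plus DMSO, starting with the number of live cells. For killing alone to remove 70% of the nitrite, we'd need to lose roughly 70% of the producing cells early on, or even more if they died later. Dead RAW cells either detach, leaving gaps, or stay and take up trypan blue. We see neither. Confluence is crude and might hide a difference of roughly 10–20%, but hardly a threefold one. LPS changes spreading and growth too, but we're comparing wells that all received it. We could have some metabolic stress in cells with intact membranes, though poisoning severe enough to explain this drop would usually show in the monolayer by 24 hours.

Next, our treated supernatants contain extract and our nitrite standards don't. Does that cancel? The cell-free blanks handle its colour, which would tend to raise the absorbance anyway. They don't tell us whether plant phenolics consume nitrite or hinder colour development in the acidic Griess mixture. We'd need to lose most of a signal of perhaps 20–40 µM, and with at most 100 µg/ml of crude extract, a modest bias seems much likelier than that. Spiking known nitrite into top-dose medium would settle it cheaply.

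So we should read this as a real, dose-dependent reduction in LPS-induced nitric oxide output from living cells, reaching about 70%. Your labmate's explanation doesn't fit equally confluent, trypan-negative monolayers. We haven't yet distinguished reduced iNOS induction from enzyme inhibition or some scavenging of NO, so iNOS protein is the natural next measurement if we want the mechanism.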